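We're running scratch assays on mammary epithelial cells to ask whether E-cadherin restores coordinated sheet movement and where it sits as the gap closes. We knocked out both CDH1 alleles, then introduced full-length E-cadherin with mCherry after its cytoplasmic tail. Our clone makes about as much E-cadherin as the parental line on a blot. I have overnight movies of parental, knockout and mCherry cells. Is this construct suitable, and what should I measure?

Keep your construct. Cadherin fusions risk blocking movement when they are made in excess on top of native protein, where extra tails probably compete for catenins. Yours replaces the missing protein at its usual level. A tailless, non-adhesive reporter would have no E-cadherin to follow and could not rescue anything.

Compare gap closure, cell speed and alignment of neighboring tracks across the three lines, using independent experiments as replicates. Then measure background-subtracted mCherry at front, side and rear contacts. A return to parental behavior supports rescue.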